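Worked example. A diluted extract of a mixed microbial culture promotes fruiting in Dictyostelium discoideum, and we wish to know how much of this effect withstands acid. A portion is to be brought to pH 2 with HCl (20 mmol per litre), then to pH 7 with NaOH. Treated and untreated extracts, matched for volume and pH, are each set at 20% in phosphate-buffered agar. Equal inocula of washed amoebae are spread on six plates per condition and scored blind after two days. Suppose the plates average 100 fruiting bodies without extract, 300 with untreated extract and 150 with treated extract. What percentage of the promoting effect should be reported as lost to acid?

We first separate the promoting effect from the fruiting that happens anyway. Untreated extract adds 300 − 100 = 200 fruiting bodies per plate, whereas treated extract adds 150 − 100 = 50.

Before attributing the difference to acid, we should consider the salt that the treatment leaves behind, since the extracts are matched for volume and pH but not for sodium chloride. Neutralising 20 mmol per litre of HCl produces about 20 mM NaCl in the extract. At 20% of the agar, this becomes about 4 mM on the plate. That is a modest addition to a medium already containing buffer salts, and Dictyostelium develops readily in standard solutions containing a few tens of millimolar salt. To explain the result, the extra 4 mM would have to halve the number of fruiting bodies, which is not plausible for so small a change. We can therefore take the difference as the effect of acid on the extract.

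The fraction of the effect surviving is 50/200, or 25%, and the fraction lost is (200 − 50)/200. Comparing the raw totals of 300 and 150 would give a misleading loss of 50%, because both include the 100 fruiting bodies that form without any extract.

We should report that 75% of the promoting effect was lost to acid.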